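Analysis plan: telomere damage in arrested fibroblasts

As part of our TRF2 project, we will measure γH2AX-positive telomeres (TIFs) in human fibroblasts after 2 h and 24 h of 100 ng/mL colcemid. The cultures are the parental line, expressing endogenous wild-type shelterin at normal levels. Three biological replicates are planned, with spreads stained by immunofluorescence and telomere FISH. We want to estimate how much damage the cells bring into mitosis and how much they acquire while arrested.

Use the 2 h count as the estimate of inherited damage and the increase by 24 h as the estimate of mitotic damage. This reading depends on deprotection requiring about four hours of arrest. It can fail with TRF2 mutants, because a single substitution can apparently shorten the lag and put mitotic foci into the 2 h sample. Such alleles need direct scoring of interphase nuclei. These parental cells have unaltered shelterin, so the two sets of spreads are sufficient.

1. Split each replicate culture into matched dishes and treat one for 2 h and the other for 24 h. Pairing keeps differences in passage and growth conditions out of the comparison.

2. Prepare and stain both sets of spreads in the same way, and image them with identical settings. Both terms of the subtraction must have the same detection sensitivity.

3. Code the slides and define a TIF before scoring begins. Apply one rule for counting sister telomeres throughout, and exclude incomplete or unreadable spreads without regard to their foci.

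4. Score 15 metaphases at 2 h and 30 at 24 h in each replicate, and calculate the mean TIFs per metaphase for each sample.

5. For each replicate, calculate inherited damage = mean at 2 h, and mitotic damage = mean at 24 h − mean at 2 h.

6. Report the three values of each quantity with their mean and standard deviation. Treat the biological replicate as the unit of analysis, since metaphases from one dish share a history.

7. Describe the increase as the average damage acquired during a 24 h treatment. Cells enter mitosis at different times, so individual cells will have been arrested for different periods.

We will interpret a consistent increase as the normal telomere response to prolonged mitotic arrest in this line.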